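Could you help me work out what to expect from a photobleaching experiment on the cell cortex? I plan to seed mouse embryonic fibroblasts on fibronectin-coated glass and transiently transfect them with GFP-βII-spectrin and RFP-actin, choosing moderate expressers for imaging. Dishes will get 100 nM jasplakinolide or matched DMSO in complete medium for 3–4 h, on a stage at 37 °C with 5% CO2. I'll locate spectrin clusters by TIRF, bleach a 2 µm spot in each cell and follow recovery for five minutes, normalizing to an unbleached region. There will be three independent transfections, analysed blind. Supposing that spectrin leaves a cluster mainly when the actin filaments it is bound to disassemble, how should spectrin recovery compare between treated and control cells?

Your signal returns when bleached spectrin leaves its binding sites and fluorescent spectrin replaces it. Unbound molecules should cross a 2 µm spot within seconds, so they contribute an early rise in both conditions. Bound molecules must wait for release, which on your assumption requires filament disassembly. Jasplakinolide suppresses that step, leaving bleached spectrin in place. Normalizing to an unbleached region then corrects for imaging losses and the small fraction of the cellular pool you bleached.

One concern is that hours of treatment could leave you measuring dying cells. That would require widespread injury, whereas 100 nM for 3–4 hours is a modest exposure, more likely to remodel actin than to kill spread fibroblasts. Rounding, blebbing or loss of the TIRF footprint would reveal the exceptions.

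Spectrin could also be diverted into drug-induced actin aggregates above the TIRF field, reducing the supply of replacements. This would have to drain much of the free pool to dominate, which is unlikely in cells retaining a normal-looking cortex. Your RFP-actin channel, viewed above the basal plane, will show whether aggregation is extensive.

You should therefore see slower, less complete spectrin recovery with jasplakinolide than with DMSO, with a similar early rise and divergence afterwards. Within five minutes, this will probably appear as a smaller mobile fraction. Compare recovery at five minutes directly, because a treated curve that hasn't plateaued can give a misleading fitted half-time, and its apparently immobile spectrin may simply be exchanging slowly.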